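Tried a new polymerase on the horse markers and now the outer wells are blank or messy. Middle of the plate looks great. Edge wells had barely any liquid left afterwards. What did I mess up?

Your edge wells evaporated, most likely through a poor seal. The good middle wells show that the polymerase works.

Rerun with fresh PCR film, pressed down with a paddle, especially around the perimeter, or use a heat seal or strip caps. Check that the lid is at about 105°C and clamps firmly, adding a compression pad if your cycler takes one. If the new enzyme denatures at 98°C, that may have exposed a marginal seal or warped the plate. Curled corners call for a rigid frame plate.

Before spending more samples, cycle a plate of water, spin it down and compare volumes. If the edges still dry out, switch cyclers or use the inner 60 wells with 20–25 µL reactions. Repeat any samples that lost volume, even those that look callable.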